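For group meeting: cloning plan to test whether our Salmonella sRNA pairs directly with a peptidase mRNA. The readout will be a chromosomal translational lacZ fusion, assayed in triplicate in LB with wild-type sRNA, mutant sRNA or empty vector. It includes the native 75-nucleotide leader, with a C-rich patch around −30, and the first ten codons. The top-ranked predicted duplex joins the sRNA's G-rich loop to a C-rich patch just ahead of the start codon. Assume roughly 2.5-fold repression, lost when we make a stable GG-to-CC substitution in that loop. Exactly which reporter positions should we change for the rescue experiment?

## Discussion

The usual move would be to find the two cytosines opposite your GG in the top-ranked duplex and change them to GG. Before ordering that, I'd ask what the sRNA mutant really tells us. Since it is stable, loss of repression implicates the loop, but it doesn't locate the partner. A G-rich loop could pair with either C-rich patch, and your substitution would disrupt both interactions.

Can we dismiss the patch at −30? It lies near the upstream edge of the initiating ribosome's footprint, and C/A-rich sequences in this region can enhance translation, so pairing there could plausibly repress. The prediction's ranking is weak evidence against it, because it handles Hfq and leader folding poorly. Both patches might also contribute, in which case repairing only one could give a partial rescue that is hard to see within a 2.5-fold effect. You could then wrongly reject direct pairing.

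Copy number and missing leader sequence worry me less, given a chromosomal fusion with the whole native leader. However, introducing GG near the start codon could create a Shine-Dalgarno-like sequence or alter folding, so each reporter needs its own empty-vector baseline.

I can't give exact coordinates without the sequences. Align the loop separately against each patch and, in each antiparallel duplex, take the two cytosines facing the mutated guanines, leaving the native Shine-Dalgarno sequence and start codon intact.

I would change CC to GG at both patches, building the double mutant alongside the two singles and testing each with all three plasmids. I'm unsure which patch matters, but I think the risk of a misleading result from the proximal change alone justifies two extra strains. Repression restored specifically by the mutant sRNA would support direct pairing, and the singles would show whether one site suffices.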